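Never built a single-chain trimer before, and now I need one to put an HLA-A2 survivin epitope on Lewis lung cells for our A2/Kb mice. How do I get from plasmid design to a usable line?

I'd have the trimer synthesized in a lentiviral vector, transduce the cells and sort a polyclonal line. Allow six to eight weeks.

- Join a signal peptide, your epitope, a 15-residue flexible linker, human beta-2 microglobulin, a 20-residue linker and the heavy chain without its leader. Use A2 alpha-1 and alpha-2 with Kb alpha-3, transmembrane and tail regions so mouse CD8 binds well.
- Keep Y84 and add H74L (mature numbering) to help stabilize peptide binding. A2/Kb trimers combining mouse beta-2 microglobulin with the usual Y84A or disulfide trap (Y84C plus cysteine at linker position two) can go completely unrecognized. Which choice matters is uncertain, and H74L may be dispensable.
- Check that predicted signal cleavage falls exactly before the epitope. For a weak binder, consider an anchor-improved peptide. This can alter recognition, so order a native-peptide version too.
- Use an EF1-alpha promoter, and make an irrelevant-peptide control alongside. Avoid GFP and luciferase if possible, since they can provoke rejection.
- Transduce to about 30% positive, sort with the anti-A2 antibody BB7.2 a week later, test for mycoplasma and freeze early stocks.
- Confirm recognition by survivin-specific T cells, because surface staining doesn't prove correct presentation and the design may not suit every epitope.
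- Pilot around half a million cells subcutaneously in five A2/Kb mice, checking growth and A2 retention at harvest. Confirm first that your colony is C57BL/6-compatible.

If the trimers aren't recognized, express A2/Kb with an ER-targeted epitope minigene. If natural processing matters, use A2/Kb with full-length survivin instead, but check recognition early, since mouse cells may process or load the epitope poorly.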